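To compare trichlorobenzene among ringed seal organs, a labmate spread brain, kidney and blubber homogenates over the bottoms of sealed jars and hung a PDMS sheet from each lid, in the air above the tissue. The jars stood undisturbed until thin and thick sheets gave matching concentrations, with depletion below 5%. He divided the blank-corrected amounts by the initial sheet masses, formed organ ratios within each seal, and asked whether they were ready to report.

His calculation is sound, and he can report the ratios.

The thing to consider in such comparisons is whether lipid entered the silicone. Sheets lying in a homogenate absorb some, together with the contaminant dissolved in it. The amount can differ twofold or more among organs and does not follow their fat content, so an immersed sheet needs its apparent concentration divided by 1 + Kf. In that expression, f is its own fractional weight gain and K is the lipid/PDMS partition coefficient.

These sheets, however, hung above the tissue. Trichlorobenzene is volatile enough to cross the air gap, whereas storage fats and membrane lipids are not. With no route for lipid transfer, f is effectively zero and the divisor is one in every jar. Applying gains typical of immersed sheets would only bias his values downward by different amounts.

The concentration is therefore simply the blank-corrected amount over the initial sheet mass. He has already checked equilibrium and depletion, and he has made the comparisons within animals. He should present the results as calculated, with the usual measure of uncertainty.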